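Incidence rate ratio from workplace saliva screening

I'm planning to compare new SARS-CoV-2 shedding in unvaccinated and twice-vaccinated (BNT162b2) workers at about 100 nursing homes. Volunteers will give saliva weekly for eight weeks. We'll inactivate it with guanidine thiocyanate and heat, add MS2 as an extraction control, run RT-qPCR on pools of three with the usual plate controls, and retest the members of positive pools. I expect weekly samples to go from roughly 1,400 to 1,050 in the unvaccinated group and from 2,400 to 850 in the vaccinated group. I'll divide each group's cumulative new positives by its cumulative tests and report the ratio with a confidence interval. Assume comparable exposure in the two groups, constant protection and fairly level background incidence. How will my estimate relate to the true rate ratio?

Dividing cumulative positives by cumulative tests gives an average of the weekly rates, weighted by the number tested. Because vaccinated participation falls faster, that group's average leans more towards the early weeks, which could distort the ratio if incidence changed over time.

With roughly linear declines, the average test falls at about week 4.3 in unvaccinated workers and week 3.8 in vaccinated workers. Even a sustained 10% weekly change in incidence would therefore shift the ratio by only about 5%, for example from 0.30 to 0.315. With fairly level incidence and constant protection, the weighting hardly matters.

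Pooling could also preferentially miss vaccinated cases if their viral loads are lower. However, a threefold dilution costs only about 1.6 cycles, which is small against the range of salivary loads, so it affects only samples already near the detection limit.

The estimate should therefore lie close to the true rate ratio for detectable shedding, within sampling error. Each infection should be counted once, with that worker's later tests removed from the denominator. The unequal decline in participation will reduce precision, but should introduce no material bias under the stated assumptions.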